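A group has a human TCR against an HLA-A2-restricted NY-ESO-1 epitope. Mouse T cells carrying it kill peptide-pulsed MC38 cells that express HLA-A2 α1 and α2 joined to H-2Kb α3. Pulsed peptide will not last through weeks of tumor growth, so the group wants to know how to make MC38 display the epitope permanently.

Killing requires loaded peptide, and mouse processing may not supply it, so tether epitope, β2m and heavy chain together. Killing also requires the right conformation, which tethering cannot guarantee. Mouse β2m may destabilize the human domains, and changing residue 84 may disturb presentation. Thus mouse β2m with Y84A or a disulfide trap can leave a proven TCR entirely unresponsive. Remove both suspects by using human β2m and native Y84, then add H74L, reported to stabilize peptide binding. Which change matters is unknown, so test this best-supported design against an irrelevant-epitope version.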